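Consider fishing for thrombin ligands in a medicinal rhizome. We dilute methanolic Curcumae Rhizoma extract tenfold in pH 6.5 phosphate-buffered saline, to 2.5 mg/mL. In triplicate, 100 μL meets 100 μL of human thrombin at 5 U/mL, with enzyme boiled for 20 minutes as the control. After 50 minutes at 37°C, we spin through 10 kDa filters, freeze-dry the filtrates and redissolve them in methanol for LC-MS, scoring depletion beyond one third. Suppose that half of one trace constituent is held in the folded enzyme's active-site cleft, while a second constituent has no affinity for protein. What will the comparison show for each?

During incubation, half of the first constituent sits on thrombin and half stays free. Thrombin, at about 37 kDa, is retained by the filter with its ligand. There is no wash to strip the complex, and the free concentration changes little during spinning, so about half reaches the filtrate.

The boiled control could hide this if it also retained the compound, but it would have to hold a quarter of the total to reduce apparent depletion to one third. Twenty minutes of boiling should destroy the cleft, and roughly 0.2 µg of unfolded thrombin offers very little nonspecific surface against 250 µg of extract. Retention on that scale is unlikely.

Either compound could then stick to the membrane or, if it is a volatile Curcuma terpenoid, partly escape during freeze-drying. Similar fractional losses in both arms cancel, provided the peak remains measurable. Roughly 5 pmol of enzyme implies at most about a nanogram of the first compound in the filtrate, which calls for sensitive LC-MS but is plausible.

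The first constituent should therefore show about half its control peak area, or 50% depletion, and score as a hit. The second should give equal peaks in both filtrates and score negative.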